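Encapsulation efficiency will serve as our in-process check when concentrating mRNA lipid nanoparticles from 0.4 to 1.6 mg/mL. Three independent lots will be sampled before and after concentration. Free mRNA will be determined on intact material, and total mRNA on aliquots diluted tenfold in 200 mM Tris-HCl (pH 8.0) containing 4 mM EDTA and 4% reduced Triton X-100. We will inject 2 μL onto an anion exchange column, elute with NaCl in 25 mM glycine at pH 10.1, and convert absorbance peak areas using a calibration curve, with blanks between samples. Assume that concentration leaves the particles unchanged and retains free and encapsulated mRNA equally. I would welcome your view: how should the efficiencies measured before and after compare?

I start with the detergent, since incomplete disruption would understate total mRNA, especially after concentration. Reduced Triton has a hydrogenated ring, which cuts its UV absorbance but leaves its solubilising behaviour similar. Assuming roughly 20 mg lipid per mg mRNA, the diluted concentrate holds about 3 mg/mL lipid against 36 mg/mL detergent. That tenfold excess should be ample. Tris at pH 8 also weakens lipid binding to RNA by largely neutralising the ionisable lipid, while EDTA limits metal-catalysed cleavage.

Next I wonder whether the alkaline glycine, salt or column surface could release or damage mRNA. Minutes at pH 10.1 near room temperature should cause little hydrolysis, and the near-neutral particles should mostly pass through before the salt rises. Any slight leakage should be a similar fraction at both concentrations.

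Could the column or its surfaces distort the fourfold change in load? Total mRNA injections rise from 0.08 to 0.32 μg, and free mRNA, if it were 5%, from 0.04 to 0.16 μg. These are modest analytical loads, with calibration covering response and blanks revealing carryover.

I therefore expect the same efficiency before and after, within assay precision. Free and total concentrations both rise fourfold, leaving 1 − free/total unchanged once the tenfold dilution is corrected for.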